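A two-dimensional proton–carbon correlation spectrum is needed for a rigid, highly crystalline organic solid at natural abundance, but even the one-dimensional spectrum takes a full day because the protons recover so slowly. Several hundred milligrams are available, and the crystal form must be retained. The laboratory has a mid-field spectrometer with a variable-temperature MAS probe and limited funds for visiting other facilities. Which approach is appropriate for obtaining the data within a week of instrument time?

Use in-house CP-HETCOR with frequency-switched Lee–Goldburg decoupling, after trying dry copper(II) doping. This can shorten proton T1 from many minutes to seconds, probably through spin diffusion to the paramagnetic copper.

1. Ball-mill a portion without solvent with about 1.6 mol% anhydrous CuCl2, starting at 30 Hz for 30 minutes.
2. Compare powder patterns before and after, since metastable forms, solvates and easily amorphized or copper-reactive solids may not survive. Remeasure T1 by saturation recovery and check linewidths.
3. If doping fails, measure undoped T1 at several temperatures within the form's stability range, since activated motion can shorten it greatly, or grind gently to create relaxing surfaces, rechecking the form.
4. Fill the largest rotor that spins at about 10 kHz and recycle at 1.3 times T1. If recovery remains slow, try proton flip-back with continuous-wave decoupling.
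5. Acquire 32 to 48 increments over a tight proton window. At an undoped 600 second delay, 96 FIDs of eight scans take 5.3 days, so first check that the sensitivity suffices.

If it does not, apply for subsidized, mail-in DNP access, impregnating the powder with biradical in a nonsolvent and rechecking its form.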